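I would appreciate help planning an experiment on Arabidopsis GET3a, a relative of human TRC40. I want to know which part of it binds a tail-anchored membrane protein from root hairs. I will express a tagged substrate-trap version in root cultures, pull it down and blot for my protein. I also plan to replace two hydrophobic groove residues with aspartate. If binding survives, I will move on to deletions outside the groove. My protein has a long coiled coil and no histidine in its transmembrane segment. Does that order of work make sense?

Before you make any deletions, build a second mutant with lysines at exactly the same two positions. Survival with aspartates alone cannot rule out the groove.

When the human TRC40 trap is overexpressed in cultured cells, groove aspartates reduce binding of most clients, yet golgin-84 binds about as well as before, and CASP and giantin bind more. With lysines, golgin-84 binding falls substantially, whereas CASP remains enriched. Whether plant GET3a has such exceptions is something your own blot will have to show.

Don't skip this on the strength of your sequence. Those three golgins share a transmembrane histidine, but even if attraction to the aspartates is what keeps golgin-84 bound, lacking that residue would not guarantee that your protein behaves like an ordinary client.

1. Prepare matched cultures carrying empty vector, the parent trap, the trap with aspartates and the trap with lysines.
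2. Make cytosol from all four without detergent or crosslinker, and save some of each as input.
3. Run the pull-downs in parallel, with identical bead amounts and washes.
4. Blot them together for your protein, the bait and a known GET3a client. That client fills the role of Stx5 in the human assay, and you are checking that it drops with the aspartates.
5. Subtract the empty-vector signal, divide by recovered bait and express each mutant relative to the parent. Repeat with independent cultures.

If either mutant loses your protein, its binding is groove-sensitive, even when the other mutant holds it perfectly well. In that case, concentrate your mapping on the groove. If both retain it above background, a site elsewhere becomes a reasonable hypothesis for the deletions to test. Clone the two mutants together now, and start the deletion series only if your protein survives both.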